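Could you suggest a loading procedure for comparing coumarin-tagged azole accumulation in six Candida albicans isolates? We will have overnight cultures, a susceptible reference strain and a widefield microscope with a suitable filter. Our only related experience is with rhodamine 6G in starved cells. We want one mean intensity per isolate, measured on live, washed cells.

You are moving to a new probe with a procedure for an old one close at hand. Two molecules expelled by similar pumps can still need quite different conditions to build up inside a cell, and if those conditions are missing, poor loading looks just like vigorous export.

With your starved-cell routine, all six isolates could look like strong effluxers. Unlike rhodamine, the tagged azole leaves even susceptible cells dark in PBS, and glucose doesn't help. It separates susceptible from high-efflux cells in rich medium, probably because visible accumulation depends on growth.

Dilute each culture 1:50 into YPAD, shake for two hours at 30 °C, and add 1 µM probe directly for another two hours. Wash and mount in PBS. Settle on the lowest dose that clearly labels your reference, and trust dark isolates only when it is labelled in the same run.

Run a time course too, because this probe is a working drug. Beyond about 150 minutes it can raise its own uptake, probably by permeabilizing membranes, so compare background-subtracted intensities before any late upturn.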